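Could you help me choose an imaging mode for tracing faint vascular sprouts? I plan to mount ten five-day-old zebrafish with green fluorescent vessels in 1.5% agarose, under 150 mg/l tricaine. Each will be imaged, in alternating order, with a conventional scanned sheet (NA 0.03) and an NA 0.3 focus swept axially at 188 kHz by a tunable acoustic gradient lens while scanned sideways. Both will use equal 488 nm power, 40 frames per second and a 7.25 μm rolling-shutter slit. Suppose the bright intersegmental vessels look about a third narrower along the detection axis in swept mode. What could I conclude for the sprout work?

An NA 0.03 beam stays roughly 6 to 8 μm wide over a long distance, so most of the fluorescence it excites falls within a 7.25 μm slit, taking that width as measured at the sample. An NA 0.3 focus is about 1 μm wide but diverges quickly, spreading to roughly 45 μm only 100 μm away. When that focus is swept, any given point sees the tight waist briefly and a broad cone for the rest of the cycle. The slit rejects much of the fluorescence from that cone, which sharpens the section but discards photons. At equal power and frame rate, a sweep of a few hundred micrometres could leave you with several-fold less signal, as a rough estimate.

Your result would therefore show better axial resolution on bright vessels, but it would not show that swept mode traces faint sprouts better. Bright vessels have photons to spare, whereas a dim tip or filopodium may drop into the noise. Lower background could compensate beside a bright vessel, but is less likely to help an isolated sprout.

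Before choosing, image the same sprouts in both modes and compare contrast-to-noise ratio and traceable length. If swept mode loses tips, try longer exposures or more power while checking bleaching. I would keep the conventional sheet as the default for finding faint sprouts, and use swept mode where overlapping vessels need separating.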